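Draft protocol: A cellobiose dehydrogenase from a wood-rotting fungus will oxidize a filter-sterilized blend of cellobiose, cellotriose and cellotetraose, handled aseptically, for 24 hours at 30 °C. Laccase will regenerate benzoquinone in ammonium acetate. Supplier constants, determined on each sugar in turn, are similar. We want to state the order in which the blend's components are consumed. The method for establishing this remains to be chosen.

Comments: Microbial consumption of the sugars is already covered by sterile handling. The gap is that the available evidence concerns isolated substrates, whereas the statement concerns a shared reaction. Calculating across that gap assumes that neither mixing nor prolonged turnover changes relative rates, which isolated assays cannot test.

Here the calculation would give a near tie, possibly overlooking early loss of cellotetraose. A related AA3_1 enzyme shows such an unexplained bias towards longer chains. That is grounds for checking yours, without assuming that it does likewise. Since similar constants cannot guarantee similar consumption, determine the order in the blend:

1. Prepare triplicates of each sugar at 5 mM and of the mixture at 5 mM each, using the intended acceptor system.
2. Give the mixture three times as much of both enzymes.
3. Sample at 1, 3, 7 and 24 hours, moving earlier if a pilot finishes quickly.
4. Quantify every sugar and acid chromatographically, confirming a constant total for each length.
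5. Rank the sugars by fraction oxidized while conversion is still partial.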